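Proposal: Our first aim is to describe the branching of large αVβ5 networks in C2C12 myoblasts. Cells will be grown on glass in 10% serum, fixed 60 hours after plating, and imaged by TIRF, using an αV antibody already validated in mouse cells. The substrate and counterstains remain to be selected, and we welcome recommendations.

Review: The scarcity of good mouse β5 antibodies is the usual objection, but the validated αV reagent offers an accepted way around it.

More consequential is leaving the substrate open when the endpoint is fixed. A surface that engages a receptor need not organize it quickly, so choosing on affinity risks describing an unfinished structure. Vitronectin would be the default here, and its large networks arrive around day ten. At 60 hours, branching would look misleadingly scant.

Specify fibrillar collagen I, which for unknown reasons yields networks in one to three days. Neutralize it on ice to pH 7.4, spread it very thinly, and polymerize for 30 minutes at 37 °C in 5% CO₂. Include a pilot against vitronectin at 24, 48 and 72 hours, as quantitative evidence is lacking. Counterstain for stonin1 and trace branches where it coincides with αV. Clathrin occupies only scattered patches and would break one network into many, so quantify it separately inside the traced area.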